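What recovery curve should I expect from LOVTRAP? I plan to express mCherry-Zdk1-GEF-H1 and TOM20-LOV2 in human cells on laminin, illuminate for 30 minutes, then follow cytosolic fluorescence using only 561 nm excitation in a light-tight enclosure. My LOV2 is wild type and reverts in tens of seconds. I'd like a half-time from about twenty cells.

Most people would worry about imaging light keeping the switch on, but LOV2 doesn't respond at 561 nm. I'm more concerned that you are forecasting a whole process from its opening step, which flatters the outcome whenever something later stalls. Algae kept in darkness can likewise show good photosystem potential with no detectable electron flow under light.

Reverted LOV2 is only potentially able to bind. Cargo still has to reach it, so predicting from reversion will exaggerate recovery.

With plain TOM20-LOV2, this cargo may fall only partly or stay high despite normal release, probably because the anchor aggregates. I can't give you a half-time. Put moxBFP between TOM20 and LOV2, with coiled-coil linkers on both sides, and record at least forty cells, since roughly half still won't recover. Allow about half an hour of darkness, then fit each bleach-corrected trace separately, leaving both rate and plateau free.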